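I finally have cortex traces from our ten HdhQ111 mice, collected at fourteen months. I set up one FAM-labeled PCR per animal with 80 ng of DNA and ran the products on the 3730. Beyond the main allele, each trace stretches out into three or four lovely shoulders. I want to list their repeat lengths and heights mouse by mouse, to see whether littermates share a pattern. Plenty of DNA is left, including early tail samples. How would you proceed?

Run three to five independent PCRs for every mouse before listing any shoulders. Their positions and heights can change between reactions even at your input, possibly because only a small share of the long templates gets copied. Two littermates could look different purely by chance, and reinjecting your products would test only the instrument.

The evidence for this variability is limited, so begin with about eight reactions on a few cortices. If their standard deviation is s and you want a standard error d, you need n = (s/d)² reactions. For example, a scatter of 1.5 repeats and a target of 0.5 would raise your count to nine.

Use the tails to establish inherited length and baseline width. Scale each cortex trace to unit area, then fit Gaussians covering about 98% of it. Match them within each mouse, allowing much less than the distance between shoulders. Report means, standard deviations and how many reactions contained each peak.

Compare littermates only on peaks that recur and survive averaging. If few do, compare averaged distributions and expanded fractions.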